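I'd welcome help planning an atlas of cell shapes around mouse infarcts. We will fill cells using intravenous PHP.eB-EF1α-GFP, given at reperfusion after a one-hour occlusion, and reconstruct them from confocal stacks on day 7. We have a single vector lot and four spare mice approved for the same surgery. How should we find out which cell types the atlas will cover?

You would be forecasting a large experiment from a small one, so I first ask what changes between them. Forecasts can fail when the final experiment adds something biologically active. With intravenous PHP.eB, injury pushes reporter labeling toward vessels, while adding NeuroD1 leaves mostly neurons labeled. That makes GFP a poor guide to such a therapy.

Your atlas, though, will be made with GFP alone. There is no later change of cargo, and your spare mice can have the same injury, so an ordinary reporter pilot samples exactly the experiment you intend.

Give those four mice the occlusion and the planned dose from your lot. On day 7, co-stain GFP with NeuN, CD31, GFAP, Iba1 and Olig2, and use the counts to allocate your reconstruction time.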